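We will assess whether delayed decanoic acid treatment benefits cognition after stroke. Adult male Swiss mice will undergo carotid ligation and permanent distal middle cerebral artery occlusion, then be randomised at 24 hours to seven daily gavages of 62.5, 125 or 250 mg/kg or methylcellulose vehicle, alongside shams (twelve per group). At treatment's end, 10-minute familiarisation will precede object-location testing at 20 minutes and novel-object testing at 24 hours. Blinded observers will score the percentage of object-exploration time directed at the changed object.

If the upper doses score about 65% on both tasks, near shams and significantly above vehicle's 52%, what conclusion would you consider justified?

If this result later proved misleading despite well-behaved shams and vehicle controls, I would first ask whether decanoic acid had simply changed how much the mice moved. Your score is a proportion, though, so exploring both objects more or less leaves it near 50%. To create a 13-point gap, activity would have to act indirectly, with vehicle mice exploring too little to learn the objects. That is unlikely a week after distal occlusion, which produces a mainly cortical lesion and usually leaves mice quite mobile. Familiarisation and total exploration times from your videos would reveal a difference that large. A lesion-induced side bias is also a poor explanation for preference on both tasks, provided the target positions are counterbalanced.

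The step your controls cannot see is the move from better performance to lasting recovery. Testing follows closely on the last gavage, and decanoic acid can supply fuel and affect neuronal excitability, so it could help mice encode the objects without repairing anything. It is cleared quickly, but the 24-hour test does not settle this, because both tasks depend on the same familiarisation session. Such an effect is plausible, although it would still be a cognitive benefit of treatment. It limits what you can say about durability and mechanism.

I would conclude that decanoic acid at 125 and 250 mg/kg daily, started 24 hours after stroke, improves short-term object-location memory and 24-hour object recognition in male Swiss mice at about one week, bringing performance close to sham levels. Report the comparisons against 50% and the exploration times alongside the group differences. Similar scores at the two doses could reflect a ceiling in the tasks, so they do not identify an optimal dose. A further claim of lasting recovery would need retesting with new objects after a washout.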